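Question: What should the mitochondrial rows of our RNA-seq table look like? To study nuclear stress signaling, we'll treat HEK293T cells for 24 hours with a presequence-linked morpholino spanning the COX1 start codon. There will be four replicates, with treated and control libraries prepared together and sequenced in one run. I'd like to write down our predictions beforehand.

Best answer: Batch effects are the usual fear, but joint processing takes care of those. Notice, though, that you're intervening at translation and reading out RNA. Effects can run backward between those levels, because a message's persistence may be tied to ribosomes using it. If you predict a flat COX1 row, a real response could get written off as toxicity or an off-target effect.

Write down that COX1 mRNA may fall steeply, with other mitochondrial transcripts steady at 24 hours. That can happen in human cells even though morpholinos don't cleave. Keep the prediction provisional: degradation is unproven, and depending on the lab and drug, ribosome inhibition lowers, raises or spares this mRNA.

Check by qPCR against both a nuclear reference and several untargeted mitochondrial messages. Selective loss should appear with both. In sister wells, label new mitochondrial proteins under emetine, and count reduced COX1 synthesis as successful silencing even if the row turns out flat.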